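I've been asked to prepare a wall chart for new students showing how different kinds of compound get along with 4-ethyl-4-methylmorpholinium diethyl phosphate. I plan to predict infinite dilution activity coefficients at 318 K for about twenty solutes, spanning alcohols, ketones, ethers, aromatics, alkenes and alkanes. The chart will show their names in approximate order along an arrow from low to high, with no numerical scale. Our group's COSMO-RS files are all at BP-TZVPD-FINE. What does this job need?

First I should settle what anyone will take from the output, because that decides whether the calculation level matters. Here they will see only a rough order across very different compounds.

I remember that FINE has trouble with absolute values in this liquid. It puts alkanes from heptane to decane about ten times too high, and alkenes several times too high. The inexpensive BP-SVP-AM1 level gets nearest for those, though from below, while FINE is best for small alcohols and ketones. Labs differ in what they find, so for a numerical table I would check each level against measured values, family by family.

But my arrow has no scale. FINE, BP-TZVP and BP-SVP-AM1 all rank a chemically varied set well, even when individual values are far off. Regenerating twenty solutes and both ions would do little for this chart, and the students won't be reading any magnitudes from it.

I'll use the FINE files we already have, sort the solutes by predicted coefficient, and place their names along the arrow.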